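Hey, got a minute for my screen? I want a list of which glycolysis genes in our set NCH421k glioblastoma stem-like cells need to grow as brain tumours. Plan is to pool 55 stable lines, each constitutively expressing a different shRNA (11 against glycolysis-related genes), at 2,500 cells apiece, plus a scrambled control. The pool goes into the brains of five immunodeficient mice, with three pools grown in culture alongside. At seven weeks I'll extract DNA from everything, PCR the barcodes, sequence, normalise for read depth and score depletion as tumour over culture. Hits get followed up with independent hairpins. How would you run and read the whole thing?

What jumps out is that your hairpins are always on, so the cultures are under selection for seven weeks too. A hairpin that falls tenfold in both brain and culture scores a ratio of one, although the tumour needs that gene. With glycolysis this is quite likely, because cultured glioblastoma cells rely heavily on it. Your score finds genes needed more in the brain than in the dish, and could miss your strongest dependencies.

The fix is to freeze aliquots of the pool on injection day and sequence them as the baseline. Score each tumour against that input, relative to scrambled, and look for consistent depletion across the five mice, which also guards against chance losses at engraftment. Then use culture over input to sort hits into general and brain-specific requirements.

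Check knockdown just before pooling, too, since lines targeting essential genes may have drifted towards weak silencing during expansion. Take hits from the tumour-over-input list into your independent hairpin tests, and treat single-hairpin negatives as inconclusive.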